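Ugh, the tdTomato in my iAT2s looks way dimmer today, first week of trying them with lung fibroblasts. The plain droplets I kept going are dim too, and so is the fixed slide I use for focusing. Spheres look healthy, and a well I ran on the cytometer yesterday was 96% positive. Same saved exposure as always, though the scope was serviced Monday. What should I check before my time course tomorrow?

It's almost certainly the microscope. Your fixed slide dimmed too, which neither fibroblasts nor a change in the cells could cause, and the 96% by flow is reassuring. Monday's service probably left something different in the light path, and a saved exposure often doesn't restore the other settings.

Put the fixed slide on and check the illumination first: lamp or LED power, any neutral density filter left in, and a partly closed diaphragm. Then confirm that the port selector sends all the light to the camera and that the preset still calls the right filter cube. Finally, check gain, binning, bit depth and display scaling against the metadata from an older image.

The quickest way to narrow it down is to compare raw pixel values with an old image of that slide, using the same objective. If they match, only the display has changed. If it's bright through the eyepieces but dim on camera, look at the port and camera settings. If every fluorescence channel is dim by eye, suspect attenuation, lamp alignment or a poorly seated light guide. If only red is affected, suspect that cube or LED.

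If that doesn't find it, call the facility manager or engineer today and ask what was changed. Failing a fix, use another scope for the whole time course, or raise the exposure on this one, with 2 × 2 binning if you need to limit light on the cells. Leave room for the signal to brighten without saturating, and don't compare intensities directly with your pre-service images.

Then go ahead tomorrow. Lock the settings, ask that nobody adjusts the scope mid-run, and image a reference slide at each session so you can spot any drift.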